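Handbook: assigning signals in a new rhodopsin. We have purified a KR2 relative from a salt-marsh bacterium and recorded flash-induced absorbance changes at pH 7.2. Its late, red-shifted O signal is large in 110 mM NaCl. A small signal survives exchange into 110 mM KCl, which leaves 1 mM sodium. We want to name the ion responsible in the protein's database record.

Do not assume it is leftover sodium. KR2 weakly pumps potassium, giving a small O signal where 1 mM sodium alone gives almost none at neutral pH.

1. Prepare potassium-free buffer containing 1 mM sodium and 110 mM N-methyl-D-glucamine (NMG). NMG is not transported, so this shows what the leftover sodium does.
2. Record all three buffers at equal pH and ionic strength, since either could alter O.
3. Subtract the NMG amplitude from the KCl amplitude. Sodium is equal in both, so any excess points to potassium.
4. Titrate potassium against NMG at 1 mM sodium. A potassium signal should grow.
5. Confirm pumping by whole-cell voltage clamp, varying the pipette solution because it supplies an outward pump. Below saturation, more substrate should raise stationary current and speed the light-off decay.
6. Test protons separately by varying intracellular pH from 6 to 9 at low sodium, alongside a known proton pump. O can change without transport changing, so its absence cannot establish proton pumping.

This guidance rests on KR2 alone, and results differ between labs. Complete steps 4 and 5 before annotating a relative.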